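A microbiologist would naturally assume that rinsing a seedling root removes only stray bacteria. Yet clumping Bacillus strains build thick films that shear off in the rinse. Colony counts from the washed root then underrate some of the best colonizers.

Cell biologists meet the same trouble when they count cells that have migrated through a porous membrane. In long assays, some cross and fall into the well beneath, so staining the underside misses them. Both procedures throw away something that belonged in the answer.

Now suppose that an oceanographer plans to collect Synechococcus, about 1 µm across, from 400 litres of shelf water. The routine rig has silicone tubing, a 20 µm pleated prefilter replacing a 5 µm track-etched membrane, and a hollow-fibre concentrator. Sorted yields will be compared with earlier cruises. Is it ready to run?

Here too, something is discarded before anyone counts, and whatever stays with it goes unrecorded. The used cartridge is this experiment's rinse water or lower well. Yields will read low, and a change of hardware could pass for a population decline.

A rating says which large particles are stopped, without promising passage to small ones. Expect this cartridge to deliver roughly two-thirds of the cells, probably because its fibres catch the rest. Before sailing, try 35 µm pleated polypropylene, which can match the membrane at over 90%. That figure rests on little testing, so pump counted culture through the whole rig with each prefilter, in replicate, and switch only when their recoveries agree.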